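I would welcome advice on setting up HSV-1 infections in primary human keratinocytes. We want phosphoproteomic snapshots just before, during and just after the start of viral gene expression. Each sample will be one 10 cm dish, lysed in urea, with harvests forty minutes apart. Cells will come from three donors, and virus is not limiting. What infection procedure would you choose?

Your snapshots require millions of cells to reach an internal event together, whereas an inoculation procedure mostly governs when they set out. Making departures punctual cannot remove differences that accumulate along the way.

In your dishes, the journey runs from bound virus to active genome. If its length varies, the "before" sample will contain cells already expressing, and the "after" sample cells yet to begin. A brief phosphorylation pulse would look weak and prolonged, or be missed.

In Vero cells, HSV-1 expression stays scattered even when nuclear entry is tightly confined, which suggests that much of the variation is intranuclear. I would therefore expect little from an acid wash, which acts earlier still. The best improvement there comes from shifting to 39°C instead of 37°C. A multiplicity of about 20 also trims the head start of the earliest cells, even though 5 infects almost all. Keratinocytes may differ, and the evidence is mainly from a heat-responsive reporter.

Run a pilot at a multiplicity of 20. Bind for an hour at 4°C, rocking every 15 minutes, wash once in cold PBS, and warm rapidly to each temperature. Put a probe in a dummy dish, as large vessels warm differently. Stain a closely spaced series for the viral protein ICP4. If nuclei turn positive over a shorter window at 39°C, hold your experiment there, with an equally warm mock for every harvest.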